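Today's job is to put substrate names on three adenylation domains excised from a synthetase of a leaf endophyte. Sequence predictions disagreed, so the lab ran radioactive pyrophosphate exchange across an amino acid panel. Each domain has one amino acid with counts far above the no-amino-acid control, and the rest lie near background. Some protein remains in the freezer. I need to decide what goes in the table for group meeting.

I should assign the substrates directly from these counts. For each domain, I'll subtract background, calculate 100 × net signal / highest net signal, and enter the leader as provisional. A second screen with hydroxylamine earns its place when a domain is silent, because an enzyme that adenylates only forwards cannot put label into ATP. All three of mine label ATP with a clear preference, so their reverse reactions evidently work and trapping is unnecessary. I'll finish the table and compare it with the residues in the product.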